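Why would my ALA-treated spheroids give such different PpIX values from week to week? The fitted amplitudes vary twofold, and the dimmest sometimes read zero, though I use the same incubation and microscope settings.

My best bet is that the spheroids themselves differ between weeks, with a separate fitting or detection problem producing the zeros. ALA-treated cells usually contain some PpIX, so an exact zero often means that a non-negative fit has hit its limit.

Check the fit first, since that needs no new experiment. Overlay the raw spectra, fits and residuals for bright and zero-valued spheroids. If a 635 nm peak is visible where the fit says zero, the background model is wrong, and that could explain some of the twofold spread too. Refit using a spectrum from untreated spheroids plus a sloping baseline, allowing negative amplitudes. If there's no peak, collect more signal or report those as below detection.

On the biological side, look at size and culture state. PpIX per cell changes with density, passage and oxygenation, and large spheroids develop hypoxic cores. Plot amplitude against diameter, then fix the seeding number, age, last feed and imaging depth.

Next come the medium and the ALA. Serum draws PpIX out of cells, so use one lot or incubate serum-free, typically with 1 mM ALA for four hours. ALA degrades at neutral pH, so dilute it just before use from fresh powder or frozen acidic aliquots, and check that the medium's pH holds. Keep the time from washing to imaging constant, because efflux continues.

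Finally, identical settings don't guarantee identical light exposure. PpIX bleaches quickly, so keep plates dark, focus using dim transmitted light, and record the first exposure. Read a stable fluorescent slide each session to catch source drift.

For the next run, include that slide, untreated spheroids and an ALA-treated monolayer. If the slide changes, it's the microscope. If the monolayer and spheroids move together, suspect the reagents or cells, and if only the spheroids move, suspect size or depth. Should variation persist, measure extracted PpIX per unit protein as an independent check, and compare treatments against same-day controls.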